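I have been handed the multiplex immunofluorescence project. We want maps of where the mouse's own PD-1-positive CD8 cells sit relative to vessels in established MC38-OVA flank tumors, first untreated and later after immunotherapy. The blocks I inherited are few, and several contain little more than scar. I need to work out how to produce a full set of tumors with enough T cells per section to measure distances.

Those scars make me suspect early CD8 rejection, which could defeat a bigger injection too. I could remove CD8 cells at the start, but would my sections then be empty? They should not be. The tumor keeps offering antigen as the antibody clears, which probably explains why a rich infiltrate with exhaustion markers appears by about week three.

So I will implant 4 million cells and give just one 200 µg intraperitoneal dose of depleting anti-CD8 that day. Potentially every mouse will yield a block. I will bleed after a few days and then weekly, staining with an unblocked clone, and collect once counts return, within humane limits.

The treatment maps worry me more. Suppressing the implantation response even briefly can cost later cures from radiation plus anti-CTLA4, though a three-week gap after anti-CD8 has not been tested. I need undepleted mice receiving the same therapy, and a fresh piece of each tumor for CD103 and multimer staining.

With only one model behind this, I will first check take, growth and infiltration against isotype controls.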